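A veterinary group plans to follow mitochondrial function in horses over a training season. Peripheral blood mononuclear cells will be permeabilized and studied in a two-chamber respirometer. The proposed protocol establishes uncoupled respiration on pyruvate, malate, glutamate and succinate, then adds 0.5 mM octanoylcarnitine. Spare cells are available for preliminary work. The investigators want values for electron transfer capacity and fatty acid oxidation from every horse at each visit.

The customary analysis treats the uncoupled rate with all fuels present as maximal, but this assumes that no fuel inhibits respiration. In permeabilized human mononuclear cells and platelets, octanoylcarnitine added after uncoupling can decrease flux. Support comes only from illustrative traces, and the effect is not seen in every preparation, so horse cells need their own test.

1. The primary capacity measurement will exclude octanoylcarnitine. The first chamber will receive pyruvate, malate, glutamate, succinate and ADP to give the coupled rate, P. Uncoupler titration will then give electron transfer capacity, E. This protects the endpoint whether or not horse cells prove susceptible.

2. Fatty acid oxidation will be measured in the second chamber while it is coupled, since a late addition cannot measure it. We will record flux with ADP and 0.1 mM malate, add octanoylcarnitine followed by cytochrome c, and subtract the first reading from the last.

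3. That chamber will then receive the remaining substrates and uncoupler. Its rate will count as maximal only if it matches an otherwise equivalent run lacking octanoylcarnitine.

4. Both chambers will be brought to a common uncoupled state with succinate, glycerophosphate and rotenone, with uncoupler titrated again after new substrates. A mismatch may mean too little uncoupler. A match cannot rule out inhibition of the NADH pathway, which rotenone blocks.

5. Antimycin will end each run, and the remaining consumption will be subtracted from E and P. Any E clearly below P will prompt a check for inhibition, drift or incorrect uncoupler dosing.

Before the season, spare cells will receive either octanoylcarnitine or vehicle at the uncoupled plateau. We will calculate fractional loss as 1 − (flux after/flux before), using antimycin-corrected readings close to the injection. A loss beyond that with vehicle will indicate inhibition, but will not by itself show that a horse oxidizes fat poorly.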